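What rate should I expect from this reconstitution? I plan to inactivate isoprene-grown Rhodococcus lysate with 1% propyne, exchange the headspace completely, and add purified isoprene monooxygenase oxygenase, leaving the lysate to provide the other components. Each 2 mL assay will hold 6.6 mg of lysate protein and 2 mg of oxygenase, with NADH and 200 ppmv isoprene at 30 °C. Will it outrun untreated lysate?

Most people would worry about leftover propyne attacking the new enzyme, but your headspace exchange deals with that. I would look instead at how much of one component you are asking a set amount of the others to support. When a necessity is divided among too many recipients, few may get enough to function. Something similar may explain why a fungus colours in response to a nearby bacterium when growing thinly, yet hardly at all as a thick mat: there is possibly too little of the bacterial signal per cell.

In your vial the recipients are oxygenase molecules, and they must share the lysate's reductase, ferredoxin and coupling protein. Too much oxygenase lowers the total rate, probably by trapping scarce partners in unproductive assemblies. You have about 0.3 mg per mg of lysate protein, and rescue can fail at 0.25. So it is unlikely to outrun untreated lysate, and you could see little activity even from a sound preparation that you might then throw away.

Start near 0.1 mg per mg, which is 0.66 mg in your vial. The optimum is not well mapped and may shift between batches, so run 0.17, 0.33 and 1.3 mg too, keeping the lysate constant. Include inhibited lysate alone and mock-treated lysate. Finally, add your highest dose to a second portion of mock-treated lysate. If that slows it, the preparation is inhibitory at that dose, and you should judge its activity from the lower doses, where rate rises proportionally.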